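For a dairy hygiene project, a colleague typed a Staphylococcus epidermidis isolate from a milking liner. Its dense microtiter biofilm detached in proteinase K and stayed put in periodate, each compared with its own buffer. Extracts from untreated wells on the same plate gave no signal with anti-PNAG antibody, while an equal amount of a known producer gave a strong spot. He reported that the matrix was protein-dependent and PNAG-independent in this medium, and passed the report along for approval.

Pairing periodate with proteinase K is the standard shortcut, and it can mislead when an isolate makes the polysaccharide PNAG. A biofilm needing both PNAG and protein may withstand periodate, so its PNAG dependence goes unnoticed until dispersin B is used to cleave the polymer. Not every lab encounters this, and you can check locally by trying both reagents on blot-positive isolates.

Here the antibody detected no PNAG in cells from the very plate being typed, and the known producer shows that the blot worked. The condition that makes the shortcut misleading is absent.

Finish the review in the normal way. Subtract the blank from each crystal violet reading, calculate percentage removal as 100 × (1 − treated/buffer control), and confirm that the protease effect clearly exceeds the variation between wells. His dense starting biofilm makes that comparison meaningful.

The report can be approved without another enzyme treatment. Keep the words "in this medium", because the isolate may build a different matrix under other growth conditions.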